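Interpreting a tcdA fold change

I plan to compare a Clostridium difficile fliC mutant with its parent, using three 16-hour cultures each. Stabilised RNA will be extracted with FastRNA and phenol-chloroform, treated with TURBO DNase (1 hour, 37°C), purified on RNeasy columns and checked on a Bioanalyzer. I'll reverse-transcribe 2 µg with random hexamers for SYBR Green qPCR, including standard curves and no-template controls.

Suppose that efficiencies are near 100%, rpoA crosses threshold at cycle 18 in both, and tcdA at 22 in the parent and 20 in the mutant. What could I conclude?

Your signal starts as RNA in the cells, and some will be lost to incomplete lysis, degradation, the phenol interface and the column. Those losses should affect both strains similarly, and RNeasy mainly discards RNAs far shorter than these transcripts. Stabilisation and the Bioanalyzer check make a fourfold bias from decay unlikely, while differences in hexamer priming between genes cancel when you compare strains.

Genomic DNA could travel with the RNA, and no-template controls would not reveal it. To create this difference, though, it would have to supply three quarters of the mutant's tcdA signal at cycle 20. That is heavy contamination, and unlikely after phenol extraction, an hour of TURBO DNase and a column. A no-RT reaction would confirm this cheaply.

The reference could also shift in stationary phase, but rpoA crosses at cycle 18 from equal RNA inputs in both strains, so normalisation is not generating the difference.

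With a ΔCt of 4 in the parent and 2 in the mutant, you can conclude that tcdA mRNA is about fourfold more abundant in the mutant at 16 hours, relative to rpoA. This measures transcript abundance rather than toxin protein, and complementation would tie the change specifically to fliC.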